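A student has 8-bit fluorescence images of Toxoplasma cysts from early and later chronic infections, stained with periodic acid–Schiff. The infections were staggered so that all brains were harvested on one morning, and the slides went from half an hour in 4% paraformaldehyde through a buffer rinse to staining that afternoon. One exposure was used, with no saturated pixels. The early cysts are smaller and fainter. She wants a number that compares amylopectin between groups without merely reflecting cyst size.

Begin with the source of the light. Periodic acid oxidizes sugar units in amylopectin to aldehydes, and Schiff reagent converts these into a fluorescent product. As a rough model, a pixel's intensity is I = b + kA, where b is background, A is local amylopectin, and k reflects preparation and imaging.

A faint pixel can therefore mean either small A or small k. Fixing and storing cysts in methanol lowers k, which would make them look depleted beside aldehyde-fixed cysts. These slides, however, all went from paraformaldehyde to stain on the same day and shared an exposure. They have a common k, so brightness can be compared directly.

Next, remove size. A larger cyst contributes more pixels, so for each central section calculate:

Fraction in a bin = pixels in that bin ÷ all pixels in the cyst.

Start with bin boundaries of 10, 25 and 50, adjust them to the histograms, and apply one set throughout. Smaller bright fractions in the early cysts can be read as relatively less amylopectin.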